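Can a process lose an important component and keep its pace? Protein export from the Golgi can. In cells lacking the sorting factor AP-1, cargo still departs on time, through tubules drawn out along microtubules. A measurement of total traffic will undervalue any route whose load can be diverted.

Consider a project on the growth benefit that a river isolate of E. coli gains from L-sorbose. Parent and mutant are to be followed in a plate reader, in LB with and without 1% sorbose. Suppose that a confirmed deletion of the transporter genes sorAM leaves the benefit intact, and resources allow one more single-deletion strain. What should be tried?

Optical density, like Golgi fluorescence, registers traffic by any path. SorAM corresponds to the sorting factor, and other phosphotransferase transporters probably provide the diversion. It would be wrong to infer that sorbose metabolism contributes nothing, since sorAM mutants can grow on this sugar alone.

Unlike the tubules, the alternative importer is unidentified, so place the block after uptake. Delete sorE, encoding sorbose-1-phosphate reductase, in frame. This abolishes growth on sorbose, though evidence from a single strain warrants a 72-hour test with sorbose as sole carbon source.

Then assess sugar sensitivity in its own right. Divide the mutant's area under the growth curve in sorbose broth by that in plain broth. Allowing for replicate variation, a ratio near one suggests a clean block, and a higher one residual use. A lower ratio means inhibition, which exaggerates the parent's advantage and calls for titrating the sugar down.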